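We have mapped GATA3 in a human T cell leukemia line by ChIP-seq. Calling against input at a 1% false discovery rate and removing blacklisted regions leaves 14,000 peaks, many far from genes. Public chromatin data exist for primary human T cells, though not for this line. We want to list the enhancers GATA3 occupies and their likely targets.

A factor working at active enhancers occupies open DNA, whereas spurious read pileups can also arise in closed chromatin. The false discovery rate only addresses enrichment over input, so both pass. Closed peaks, sometimes a quarter or more of the list, therefore tend to fail independent ChIP-qPCR. Because promoters are usually open, these peaks are mostly distal and masquerade as enhancers.

It follows that you should keep a peak only if its strongest 250 bp directly overlaps a DNase-sensitive region. The primary T cell map is a close enough starting point. Assign targets from the survivors.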